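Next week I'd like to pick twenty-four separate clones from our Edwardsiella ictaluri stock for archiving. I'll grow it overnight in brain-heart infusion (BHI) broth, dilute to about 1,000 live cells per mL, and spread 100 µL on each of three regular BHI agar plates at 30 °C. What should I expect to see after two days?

Your plan depends on each cell founding a colony without help. Bacteria in bulk can share the work of removing harmful compounds, and deliberately separating them takes that benefit away.

The arithmetic promises about a hundred colonies per plate, but you may see fewer, or irregular patches. E. ictaluri can behave this way on plain BHI agar, probably because of peroxide in the medium. A patch can't be trusted to descend from one cell, so your archived clones might be mixtures.

Bovine liver catalase restores isolated colonies, at least in the strain for which this is known. Dissolve it fresh, filter-sterilize it, and add it to 100 U/mL in autoclaved agar cooled to 45–50 °C. Store the plates cold and dark, and pick only well-separated colonies. Use the same agar whenever you count the stock, and as your reference before trusting a selective plate.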